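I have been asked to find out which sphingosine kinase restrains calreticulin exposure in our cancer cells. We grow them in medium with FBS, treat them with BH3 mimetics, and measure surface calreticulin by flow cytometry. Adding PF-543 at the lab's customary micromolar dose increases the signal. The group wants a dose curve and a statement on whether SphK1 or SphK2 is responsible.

PF-543 engages cellular SphK1 at low nanomolar concentrations and SphK2 at roughly 1.25–2.5 µM, so the effective dose ought to identify the isoform. But that assumes blocking the enzyme deprives the cells of its product. FBS contains sphingosine-1-phosphate (S1P), which activates surface receptors and can enter cells. I could shut down SphK1, see nothing, and wrongly credit SphK2. Proving that the drug reaches the enzyme would not catch this. I need delipidated serum from the first experiment.

1. I will plate in complete medium for 24 hours, rinse, and give every treatment in 5% delipidated FBS. Ordinary FBS, ideally from the same lot, will run alongside.
2. I will find a submaximal stimulus for each medium, because delipidation may sensitize cells. In delipidated serum, I will start near 0.25 µM ABT-263 plus 0.125 µM AZD-5991.
3. I will titrate PF-543 in both media, with and without stimulus, co-treating for 20–24 hours. My main comparison is 100 nM, and 5 µM counts as nonselective.
4. Within each medium, I will calculate enhancement as the signal with stimulus plus inhibitor divided by the signal with stimulus alone.

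Nanomolar enhancement in delipidated serum would support SphK1 inhibition being sufficient there. If micromolar doses remain necessary despite lipid removal and confirmed SphK1 inhibition, I will favor SphK2 or an off-target effect. A micromolar response in ordinary serum alone assigns nothing.

Masking by S1P is unproven and rests on one cell line, and delipidation also removes other lipids and may change free drug levels. I will therefore add back albumin-bound S1P at the concentration measured in our ordinary medium, which should suppress the nanomolar effect if the explanation holds. Genetic confirmation also belongs in delipidated serum. Micromolar ABC294640 cannot settle the matter because it engages SphK1 too. My report will note that nanomolar efficacy may not extend to S1P-rich conditions in vivo.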